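A comparator that moves the readout in the same direction as the treatment makes the treatment look weak, or even reversed.

Antiviral coatings are often scored against uncoated steel. During long wet contact, however, bare steel can greatly reduce the recoverable amount of some viruses. A working coating then scores near zero, and it takes an inert plastic surface to expose the problem.

The kinase inhibitor IPA-3 has a supposedly inactive partner, used to estimate nonspecific cell death. In some leukaemia lines the partner kills more cells than the inhibitor does, for unknown reasons. Treating those deaths as background wrongly discounts the inhibitor's result.

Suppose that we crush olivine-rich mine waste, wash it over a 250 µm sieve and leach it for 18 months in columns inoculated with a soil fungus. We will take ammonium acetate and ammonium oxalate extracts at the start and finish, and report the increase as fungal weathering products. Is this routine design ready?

Everything rests on one reference, whose inactivity is assumed.

| Part | Coating | Inhibitor | Mine waste |
|---|---|---|---|
| Reference | Bare steel | Partner compound | Fresh grains |
| Its own activity | Lowers virus recovery | Kills cells | Probably dissolves at damaged surfaces |
| False verdict | Coating is useless | Killing is nonspecific | Nothing formed |

Unlike the coating test, this one has no inert substitute, because another solid would have different chemistry. The reference must be the same waste, equally aged.

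Fresh crushed rock, basalt above all, can out-yield its 20-month-weathered counterpart in both reagents despite wet sieving and rinsing. Suspect the same here, and add replicated uninoculated columns leached for the full 18 months. Falling yields in these would confirm a shifting background. Report initial and final pools as operationally extractable amounts, and estimate the fungus's relative effect from inoculated minus uninoculated columns. A negative change from the start would not show that nothing precipitated.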